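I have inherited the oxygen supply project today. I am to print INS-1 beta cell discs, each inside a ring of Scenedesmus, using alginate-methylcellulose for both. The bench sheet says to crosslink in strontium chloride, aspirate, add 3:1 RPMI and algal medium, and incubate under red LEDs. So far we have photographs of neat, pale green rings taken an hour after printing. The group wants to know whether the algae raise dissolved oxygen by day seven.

A rushed run could have me reporting that the algae supply no oxygen, when my transfer had killed them. Scenedesmus going directly from strontium into RPMI-based medium can take days to die, so those photographs tell me little.

I will amend the sheet. After ten minutes in 70 mM SrCl₂, I will aspirate, immediately cover each whole print with TRIS-phosphate (TP) medium, and time five minutes before changing to the blend. A quick rinse would leave most of the loss in place. Since the beta cells go under too, my TP needs 0.75 g/L sodium nitrate in place of ammonium chloride.

Could I just use buffer? Nobody knows why TP works, and buffer is untested, so I won't.

The evidence covers only one strain, so I want soaked prints, unsoaked prints and rings kept in TP. On days one, four and seven I will log colour, oxygen and Y(II) = (Fm′ − F)/Fm′, with F the steady fluorescence under light and Fm′ the saturating-pulse peak. I will also stain the INS-1 discs for viability with and without soaking.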